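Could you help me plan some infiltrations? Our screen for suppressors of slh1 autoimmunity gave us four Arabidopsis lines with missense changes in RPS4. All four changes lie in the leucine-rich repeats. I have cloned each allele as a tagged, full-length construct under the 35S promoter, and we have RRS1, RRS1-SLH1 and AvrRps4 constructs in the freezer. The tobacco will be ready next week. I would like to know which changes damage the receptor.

Your full-length constructs are the right ones to use. Extra cloning is needed when a substitution lies in the TIR domain, because the overexpressed receptor pair can conceal a signaling defect that the isolated domain reveals. Your changes lie well beyond the autoactive fragment, residues 1–250, so a fragment made from any of your alleles would simply be wild type.

1. Coexpress each allele with RRS1-SLH1. Leave wild-type RRS1 out of this mixture, since it suppresses autoactivity.
2. In a separate patch, coexpress each allele with RRS1 and AvrRps4.
3. Put the matching wild-type RPS4 mixtures and a GFP control on the same leaf. Score death at about three days, and repeat on independent plants.
4. Collect tissue for immunoblots before it collapses.

An allele that accumulates normally but reproducibly causes less death is functionally impaired. If its protein is scarce, report an accumulation defect. If it behaves like wild type, use complementation crosses to check whether the RPS4 change is responsible for suppression in that line.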